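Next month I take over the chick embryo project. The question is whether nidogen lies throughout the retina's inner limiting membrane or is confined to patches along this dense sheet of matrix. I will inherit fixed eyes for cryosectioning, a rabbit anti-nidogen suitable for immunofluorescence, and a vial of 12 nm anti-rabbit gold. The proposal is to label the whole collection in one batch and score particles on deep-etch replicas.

What catches my eye is that the gold must report on a protein inside a basement membrane. In mouse kidney cryosections, rabbit antibody to agrin's C terminus plus 12 nm gold gives very scant glomerular basement membrane labeling, while fluorescence detects the protein easily. Bridging the primary to the gold with an unconjugated antibody uncovers two agrin layers. I cannot assume that chick nidogen shares the problem, but if it does, a continuous sheet would look patchy. One eye goes to a pilot first.

I need neighboring sections of about 200 nm, thawed on coverglass, for a bridged arm and an unbridged arm, each with its own no-primary control. Daytime steps will be at room temperature.

On Monday I will refix in 4% paraformaldehyde for 20 minutes, wash, and quench in 50 mM glycine in phosphate-buffered saline (PBS). Blocking runs overnight at 4°C in 2% IgG-free bovine serum albumin in PBS. Goat serum stays out because it would attract anti-goat gold.

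On Tuesday the primary goes on in blocker, again overnight at 4°C.

Wednesday starts with three PBS washes of 20 minutes each. The bridged arm receives unconjugated goat anti-rabbit IgG for two to three hours at our fluorescent secondary's concentration, to be titrated afterward. I will wash it again and add 12 nm anti-goat gold, while the other arm gets the inherited anti-rabbit gold. Both incubate at 1:15 in blocker for two hours. Three 10-minute washes, 2% glutaraldehyde and deep etching follow. Then I count particles per length of membrane.

If both arms are at background, I will test each conjugate on an exposed antigen with a rabbit primary, including the bridge for anti-goat gold, and replace any failed reagent. If they pass, I will recheck anti-nidogen by fluorescence and try smaller gold. A clear unbridged pattern above control means I follow the original proposal. If only bridging gives one, I will bridge the whole collection.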